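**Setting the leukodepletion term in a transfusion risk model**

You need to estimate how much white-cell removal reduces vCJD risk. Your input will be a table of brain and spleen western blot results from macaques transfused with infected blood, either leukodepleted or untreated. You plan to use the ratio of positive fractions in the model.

Such tables come from tests that miss over half of neurologically sick recipients overall, at least some carrying prions. Very limited evidence suggests leukodepleted blood gives macaques spinal disease instead, so your ratio could exaggerate protection. Obtain hand-clumsiness and weakness records, cord PrP staining and blinded brain and cord histology, covering healthy survivors and age-matched controls given uninfected blood. Most spinal cases stain negative, so seek bilateral necrosis-like lesions in lower cervical cord and brainstem. Human relevance isn't established. Run the model with and without spinal-only, symptom-free and suspected cases.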